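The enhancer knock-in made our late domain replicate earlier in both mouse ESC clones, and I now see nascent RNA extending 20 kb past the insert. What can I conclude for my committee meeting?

You can conclude that the knock-in advances replication of this domain in both clones and is accompanied by transcription extending 20 kb beyond the insert, assuming that signal is absent in the parent. If a selection cassette remains, attribute the effect to the whole insert and check its promoter. Mouse PGK or CAG alone can cause readthrough and advance timing, whereas short human PGK cassettes rarely shift it. This may vary by locus, so excise the cassette before crediting the enhancer.

You can't yet say that transcription causes the shift, because the enhancer could drive both independently. Show the timing and stranded nascent RNA tracks together, since a shift much wider than the transcript is worth pointing out.

To test the transcript's role, propose a polyadenylation terminator just downstream of its start, confirming that it stops the RNA. A return to late replication would implicate the extended transcription, while continued early replication would show that it is dispensable.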